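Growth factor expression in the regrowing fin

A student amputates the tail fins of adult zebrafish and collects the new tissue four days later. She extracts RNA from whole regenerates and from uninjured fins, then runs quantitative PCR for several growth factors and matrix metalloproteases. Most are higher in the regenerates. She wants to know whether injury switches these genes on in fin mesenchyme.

The usual approach credits a higher bulk signal to resident cells, but the extract also contains RNA from blood. Fish erythrocytes are nucleated. In adult newts, such cells express TGFβ1, BMP2 and matrix metalloproteases and collect in blastema vessels, so expression can rise without any change in resident cells. This evidence comes from one newt species, and other laboratories' results are mixed, so the student must check her own fish.

She should first assay whole blood beside both tissues. If it is positive, she should purify erythrocytes by a separation suited to their size, confirm purity microscopically, and repeat the assay. Controls without reverse transcriptase will reveal signal from genomic DNA.

The decisive step is in situ hybridization on four-day regenerates, with negative controls for autofluorescence. She must identify erythrocytes and vessel walls and see whether positive cells lie inside vessels, because a nuclear stain labels red cells too.

Until then, she should report enrichment in whole tissue, naming accumulated erythrocytes and resident cells as possible sources.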